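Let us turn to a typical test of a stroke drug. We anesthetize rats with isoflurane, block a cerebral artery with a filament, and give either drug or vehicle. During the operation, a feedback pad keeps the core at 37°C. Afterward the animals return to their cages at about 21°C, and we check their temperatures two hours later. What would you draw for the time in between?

You should draw a valley. Expect a low near 34.5°C about three quarters of an hour after waking, in the vehicle group too. The anesthetic increases heat loss and reduces heat production, and an awake rat can remain poor at regulating both. Your two-hour check may miss the bottom entirely.

Some of you will expect fever to fill that valley. Fever can follow hypothalamic ischemia, but hypertensive rats often reach only 37–38°C after occlusion, even with added warmth. Admittedly, the valley is inferred from limited evidence in animals without stroke, so test it in your preparation.

Pilot shams and strokes with implants recording every five minutes, and note the air temperature by the cages. Give each cage a 37°C mat under half its floor for about six hours. Follow the animals for a full day, and warm them longer if they slip. Then compare individual minima, their timing, and time under 36°C. Remember that matching groups can both be hypothermic. Because cold protects the brain and may enhance a drug, confirm your benefit at measured normal temperature.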